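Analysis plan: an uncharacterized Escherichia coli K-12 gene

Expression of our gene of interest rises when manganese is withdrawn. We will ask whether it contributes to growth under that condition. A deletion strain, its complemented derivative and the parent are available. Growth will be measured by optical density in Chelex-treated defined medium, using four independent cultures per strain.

Precultures and the primary assay will lack added manganese, iron and zinc, because withholding manganese alone could let iron mask a defect. Parallel cultures will receive each metal individually at 1 µM, or all three.

The endpoint is the deletion-to-parent ratio of blank-corrected density before the plateau. A ratio below one that manganese improves will count as a candidate phenotype, regardless of rescue by iron. Because several metals are scarce, we will claim manganese specificity only if removing manganese import worsens the defect, judged against the importer-deficient parent.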